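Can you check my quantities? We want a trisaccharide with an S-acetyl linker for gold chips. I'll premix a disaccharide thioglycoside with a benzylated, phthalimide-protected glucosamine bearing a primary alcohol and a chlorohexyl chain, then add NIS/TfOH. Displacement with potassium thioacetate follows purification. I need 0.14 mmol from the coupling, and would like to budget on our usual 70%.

With any shared flask, I check whether the activator could find a rival target on the other partner, since that can wreck a yield estimate. Your final compound raises the question: an acceptor that already holds a thioester can give almost nothing on premixing, probably because the promoter attacks its sulfur, and then the donor needs activating beforehand.

But the thioester has to be present at the time. Yours arrives after purification, and during coupling the linker is simply an alkyl chloride. Neither it nor your protecting groups should trouble NIS/TfOH under normal conditions.

Premixing is appropriate, and 70% is reasonable for a primary alcohol. Dividing 0.14 by 0.70 gives 0.20 mmol of acceptor. Combine that with your customary excess of donor, and add the promoter as usual.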